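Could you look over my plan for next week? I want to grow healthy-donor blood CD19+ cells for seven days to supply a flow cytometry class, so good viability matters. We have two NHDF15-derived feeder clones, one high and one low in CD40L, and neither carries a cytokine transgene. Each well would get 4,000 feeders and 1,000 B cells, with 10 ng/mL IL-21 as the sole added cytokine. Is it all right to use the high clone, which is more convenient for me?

Yes. The high-CD40L clone is at a disadvantage for survival when IL-4 is present. In human blood B cells grown with CD40L feeders and IL-21, IL-4 reduces viability and yield, especially on that clone. Neither your medium nor your feeders supply IL-4, and without it viability is similar on the two clones.

Plate the high clone the day before, then add the B cells and IL-21 as planned. Change half the medium on days 3 and 5, replenishing IL-21, and harvest for your class on day 7.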